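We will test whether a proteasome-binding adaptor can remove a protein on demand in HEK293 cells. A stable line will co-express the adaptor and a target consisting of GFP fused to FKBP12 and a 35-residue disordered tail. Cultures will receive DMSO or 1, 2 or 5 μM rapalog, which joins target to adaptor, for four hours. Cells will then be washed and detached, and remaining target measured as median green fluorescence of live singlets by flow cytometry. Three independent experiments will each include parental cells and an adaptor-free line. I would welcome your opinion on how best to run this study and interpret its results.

Let's start with why green fluorescence normally works as a measure of protein. The method grew up around soluble GFP fusions in cells, and relies on the chromophore maturing, the signal exceeding autofluorescence, and the barrel staying bright until it is destroyed. Our target is also a soluble fusion, and parental cells will show whether it is bright enough.

Could GFP go dark while the protein remains? To mislead us, a large share would have to persist unfolded or in pieces. But the proteasome engages the tail and unfolds GFP by threading it towards its proteolytic chamber, so unfolding and destruction are coupled. GFP that escaped would tend to refold, and clipping the tail or a linker would leave it fluorescent. Stalling would therefore more likely make us underestimate proteasomal attack. A substantial dark pool is unlikely.

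We might also ask whether rapalog lowers synthesis through residual mTOR inhibition. With an otherwise stable target and a doubling time of roughly a day, even stopping synthesis entirely would cost only roughly 10 to 20% of the signal in four hours. Our adaptor-free line, given the same doses, measures any such effect.

So we can run this as planned, matching DMSO across wells, keeping detached cells cold and reading them promptly. We subtract the parental median, express each dose relative to that line's DMSO value, and inspect the histograms for nonresponding cells. A fall that requires both adaptor and rapalog is good evidence of induced target removal, and adding a bortezomib arm at one dose would establish proteasome dependence. Similar losses at all three doses would suggest saturation, while the remaining signal reflects incomplete clearance plus new synthesis. An anti-GFP blot is optional confirmation, and flow cytometry is a sound primary readout.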